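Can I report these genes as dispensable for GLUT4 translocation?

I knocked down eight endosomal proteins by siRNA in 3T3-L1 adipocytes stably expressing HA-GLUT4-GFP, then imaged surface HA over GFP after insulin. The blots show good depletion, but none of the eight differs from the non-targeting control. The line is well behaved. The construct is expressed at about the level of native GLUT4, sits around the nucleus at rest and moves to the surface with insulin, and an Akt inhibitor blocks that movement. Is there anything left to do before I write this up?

Best answer: Yes. Repeat the knockdowns in the parental cells and measure their own GLUT4. So far you know only that the reporter was unaffected. A line can pass all your checks and still miss most of what a knockdown does to endogenous GLUT4, because none of those checks tests sensitivity to gene depletion. Even matched expression doubles the cell's total GLUT4.

To keep using the line, qualify it first.

1. Transfect differentiated parental and reporter cells side by side with non-targeting siRNA and siRNAs against about ten regulators, including Rab10, Stx16, Trarg1, Stx6 and Vps45. Confirm similar depletion. Don't depend on Akt1/2, whose knockdown can be silent, or Tbc1d4, whose knockdown can unexpectedly lower stimulated surface GLUT4.
2. Give 0, 0.5–1 and 100 nM insulin for 20 minutes in bicarbonate-buffered medium. HEPES alone reduces sensitivity and reproducibility.
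3. Stain parental cells with the extracellular GLUT4 antibody LM048 while they are live, cold and without glucose, then fix. It is conformation-sensitive and binds nonspecifically in permeabilised cells. Look for a roughly fivefold insulin response and weaker staining after GLUT4 knockdown.
4. Stain surface HA in the reporter cells and surface transferrin receptor (TfR) in both lines. Measure total GLUT4 too, as protein loss can cancel out of your ratio.
5. For each line, cargo and dose, divide the knockdown signal by the non-targeting signal. Across knockdowns, fit reporter-line response = intercept + slope × parental response.
6. Accept the line if the GLUT4 slope is near one and the scatter matches replicate noise. If GLUT4 is flat while TfR is near one, suspect the reporter. If both are flat, check transfection and noise first.

Rescaling won't rescue poor agreement. The evidence for this failure comes from one construct in one cell model, and its cause is unresolved, so your line may pass. The comparison will tell you.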